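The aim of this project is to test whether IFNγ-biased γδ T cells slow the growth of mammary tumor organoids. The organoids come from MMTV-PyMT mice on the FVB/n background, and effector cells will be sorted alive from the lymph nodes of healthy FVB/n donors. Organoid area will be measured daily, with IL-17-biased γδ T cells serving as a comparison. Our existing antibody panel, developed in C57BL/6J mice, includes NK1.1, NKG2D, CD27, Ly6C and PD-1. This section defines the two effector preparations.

**Rationale.** CD27 will define the preparations, and NK1.1 will be recorded without being used for selection. The link between NK1.1 and CD27⁺, IFNγ-biased cells in C57BL/6J is inverted in FVB/n lymph nodes and lung, where the marker is higher on CD27⁻, IL-17-biased cells. An NK1.1⁺ preparation could therefore cause us to credit IFNγ producers with the effects of IL-17 producers. A double-positive requirement would reduce yield, has no demonstrated benefit and might concentrate Vγ6⁺ contaminants. NKG2D is also unsuitable because it favors CD27⁻ cells in both strains.

**Steps.**

1. In a pilot, each candidate marker will be plotted against CD27 in donor nodes, with C57BL/6J nodes stained in parallel.
2. Pilot recovery will determine how many donors are pooled per replicate.
3. Lymphocytes will be gated as live, single, CD45⁺, CD3⁺ and TCRδ⁺.
4. A control containing every stain except CD27 will fix the CD27 threshold.
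5. All CD27⁺ cells will form the test preparation, and CD27⁻ cells will form the comparison.
6. The test preparation will be examined for CD3-bright, PD-1-high events. More than a few will prompt a review of the gates for Vγ6⁺ contamination.
7. Samples of both preparations will be incubated for three hours with PMA, ionomycin and brefeldin A, then stained intracellularly for IFNγ and IL-17A.
8. Any additional gate will undergo the same assay on the cells it keeps and excludes, and will be adopted only if the improvement warrants the loss. Ly6C is the first candidate, since Ifng and Tbx21 transcripts concentrate in CD27⁺ cells expressing Ly6c2.

**Interpretation.** Organoid effects will be attributed to enriched populations, because CD27 separates function imperfectly and some CD27⁻ cells express Ifng. Support for the strain difference is modest, which is why step 1 precedes the cocultures. Whether NK1.1 predicts IFNγ secretion among FVB/n CD27⁺ cells is unknown.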